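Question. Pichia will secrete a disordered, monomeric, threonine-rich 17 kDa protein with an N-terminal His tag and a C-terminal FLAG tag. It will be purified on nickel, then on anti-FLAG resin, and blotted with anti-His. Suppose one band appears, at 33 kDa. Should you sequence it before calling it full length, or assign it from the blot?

Model answer. Identity seems to rest on one band, and different molecules can share a position. Two gasdermin D fragments, for instance, run almost together, though only one matches the pore-forming form. With disordered proteins secreted by yeast, O-linked sugars can lift a fragment above the intact mass, and nickel can retain it without its tag, probably through native histidines.

That deception requires a missing end to go unnoticed. Here, however, the second resin selects the C terminus, and the blot detects the N terminus. Since the protein is monomeric, both tags belong to the same chain. Assign the band from the blot, and report full-length protein with an apparent mass of 33 kDa.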